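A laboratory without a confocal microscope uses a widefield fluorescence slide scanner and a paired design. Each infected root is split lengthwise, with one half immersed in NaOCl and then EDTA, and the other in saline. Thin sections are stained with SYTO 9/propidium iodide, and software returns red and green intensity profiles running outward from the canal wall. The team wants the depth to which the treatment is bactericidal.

Most people would subtract the saline profile from its partner and call the remaining red killing. Consider what each profile contains at depth x:

Saline red = baseline(x).

Treated red = baseline(x) + newly dead cells(x) + altered dentin(x).

Subtraction leaves two terms. The last arises because NaOCl, aided by EDTA, erodes dentin, which can then stain without bacteria. Both terms decline with distance, so a convincing slope proves nothing. Pairing cannot cancel damage found in only one half, and dividing by total fluorescence still risks exaggerating the kill.

To isolate that term, remove the bacteria from the equation. Prepare all roots without NaOCl, leave some uninfected, and split, treat and scan them exactly like the rest. Their treated-minus-saline profile estimates the added background at each depth. It also tests an effect documented mostly by qualitative observation, although it supplies no validated correction.

Accept a killing depth only where high magnification shows red bacteria within tubules, using criteria that leave uninfected pairs nearly blank. Widefield blur may prevent this distinction. In that case, describe the profiles as confounded and culture dentin sampled at successive depths.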